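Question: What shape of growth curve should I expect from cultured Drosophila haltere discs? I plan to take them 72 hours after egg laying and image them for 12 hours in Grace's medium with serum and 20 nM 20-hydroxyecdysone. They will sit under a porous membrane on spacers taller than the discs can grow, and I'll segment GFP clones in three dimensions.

Best answer: Most people would worry about squashing, but your spacers leave enough room.

The less visible issue is that a small organ is spending a long time beyond the reach of the body's clearance systems. Growth can then fade because something inhibitory is no longer being removed. Extracellular adenosine, normally destroyed by larval enzymes, probably does this to young wing discs. I suspect that your curve could likewise rise and flatten early, which would be easy to misread as the haltere's own programme for staying small.

To find out, culture siblings from dissection with either vehicle or adenosine deaminase at 8.3 ng/ml, the dose reported to help young wing discs. It may need titrating for halteres. Plot hourly growth rates and count mitoses late in the run. If the enzyme extends growth, keep it in your medium, since the flattening depended on culture conditions. Make this comparison before reaching for insulin, and leave out methoprene, which reportedly brought wing discs no benefit.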